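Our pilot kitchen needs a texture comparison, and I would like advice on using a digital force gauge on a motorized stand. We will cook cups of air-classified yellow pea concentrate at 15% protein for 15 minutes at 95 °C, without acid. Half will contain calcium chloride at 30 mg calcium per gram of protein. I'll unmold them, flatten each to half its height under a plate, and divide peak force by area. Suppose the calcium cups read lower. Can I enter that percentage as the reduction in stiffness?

That entry would claim a loss of stiffness you have not measured. Dividing by area changes the units, but flattening a gel to half its height is still a large-deformation hardness test, in which voids concentrate stress. In unacidified, heat-set pea concentrate gels like yours, calcium chloride lowers hardness while the small-strain storage modulus, G′, shows no clear change.

1. Fill replicate cups of both recipes from one batch, including spares, and cook them together.
2. Run the gauge test and head that column "compression hardness."
3. Take the spares to a lab with an oscillatory rheometer. Ask for G′ within the linear strain range at a single frequency, such as 1 rad/s. This matters most, because it supplies your stiffness figure.
4. Slice a gel of each recipe and photograph the interior. Holes could reflect trapped air or a porous, brittle network, so they are no reason to discard a low reading.

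Enter your percentage as a drop in hardness, and fill in the stiffness column when the G′ values come back.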